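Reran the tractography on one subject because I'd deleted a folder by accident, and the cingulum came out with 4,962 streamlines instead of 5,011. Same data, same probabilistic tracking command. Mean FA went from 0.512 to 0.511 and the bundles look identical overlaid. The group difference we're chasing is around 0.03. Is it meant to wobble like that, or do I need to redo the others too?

Yes, it's meant to wobble like that, and you don't need to redo the others. Probabilistic tracking uses random numbers to choose directions, and often seed positions too, so a slightly different set of streamlines passes your selection criteria each time. Your count changed by about 1%, which is ordinary sampling variation for a bundle of 5,000 streamlines.

The number that matters is FA, and that moved by about 0.001, a thirtieth of the difference you're chasing. Variation between people is typically much larger, and random tracking noise averages down across a group, so it costs you practically no statistical power. With the bundles also matching on overlay, the new run is just as valid as the one you deleted.

Keep the rerun, regenerate anything derived from that subject's tracts so that your results match the files on disk, and note it in your processing log. If you want exactly repeatable output in future, fix the random seed. Some tools also need to run on a single thread: in MRtrix, for example, set the MRTRIX_RNG_SEED environment variable and use -nthreads 0. There's no need to apply that to the subjects you've finished, so carry on with the group comparison.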